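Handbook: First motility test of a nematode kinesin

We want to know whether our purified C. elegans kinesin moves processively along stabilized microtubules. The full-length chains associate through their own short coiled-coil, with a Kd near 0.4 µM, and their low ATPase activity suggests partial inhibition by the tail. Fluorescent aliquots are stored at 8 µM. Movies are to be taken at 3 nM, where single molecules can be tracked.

1. **Test the native kinesin before engineering it.** Equilibrium predicts only about 1.5% dimer at 3 nM, but the stock is about 85% dimer, and Kd does not reveal how long those pairs survive. Neither a guessed off-rate nor partial inhibition excludes runs.
2. **Use a strictly monomeric label away from the tail.** Pairing should come from the motor itself.
3. **Mount the microtubule chamber while the protein is still at 8 µM.** Dimer loss begins at dilution.
4. **Dilute and load without pausing, anew for each chamber.** This matters most, because it gives existing dimers their best chance to reach a track.
5. **Start at 5–10 frames per second.** Adjust once you know this motor's run duration.
6. **Score runs per microtubule length per minute over time in unbleached fields.** This locates the useful period. Fewer runs from a dilution left standing would support carryover.

Support for this approach comes from myosin X alone, and slow dissociation is unproven even there. Kinesin dimers that separate before loading will defeat it, so an empty movie does not prove the motor is nonprocessive.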